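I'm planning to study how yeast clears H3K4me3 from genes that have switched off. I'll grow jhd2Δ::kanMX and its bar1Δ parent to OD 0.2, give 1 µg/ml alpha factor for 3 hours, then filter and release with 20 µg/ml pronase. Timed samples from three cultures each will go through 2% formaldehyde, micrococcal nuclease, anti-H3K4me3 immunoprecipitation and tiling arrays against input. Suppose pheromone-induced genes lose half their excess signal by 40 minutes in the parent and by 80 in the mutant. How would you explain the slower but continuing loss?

H3K4me3 can disappear through demethylation or through replacement and dilution of the histones carrying it. Cells released from alpha factor enter S phase fairly synchronously, and once pheromone-driven transcription stops, newly deposited H3 at these genes should receive little trimethylation. Replication can therefore roughly halve the signal relative to input without Jhd2.

The deletion could conceivably delay replication and so mimic a demethylation defect. Explaining the whole difference would require a delay of about 40 minutes, approaching half a normal cell cycle. That is unlikely, because jhd2Δ cells grow essentially normally, and both strains share the bar1Δ background and pronase treatment. Budding counts or DNA content from the same samples would confirm the timing.

The best reading is that Jhd2 speeds clearance by active demethylation, while replication-coupled dilution, supplemented by histone turnover, accounts for the continuing loss in the mutant. The parent uses these routes together and reaches half its excess signal sooner. Loss in the mutant should be concentrated around S phase, so the twofold difference in half-times does not mean that Jhd2 does exactly half the work. Removing pheromone while blocking replication initiation should leave the mark much more persistent in the mutant, with any remaining loss pointing to turnover.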